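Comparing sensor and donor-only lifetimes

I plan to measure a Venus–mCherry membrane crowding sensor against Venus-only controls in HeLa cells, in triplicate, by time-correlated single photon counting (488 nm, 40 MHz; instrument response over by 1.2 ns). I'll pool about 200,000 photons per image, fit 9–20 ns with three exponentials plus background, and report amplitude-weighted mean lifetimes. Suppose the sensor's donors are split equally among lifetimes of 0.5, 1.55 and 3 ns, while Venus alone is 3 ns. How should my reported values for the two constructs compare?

The sensor's true amplitude-weighted mean is (0.5 + 1.55 + 3)/3, or about 1.68 ns, against 3 ns for Venus. Recovering that difference requires all three components to contribute photons to the fitted window.

Tail fitting is reasonable once the instrument response has ended, but this window opens roughly 8 ns after excitation. By then the 0.5 ns component has fallen to about one ten-millionth of its initial amplitude, the 1.55 ns component to 0.6%, and the 3 ns component to 7%. Of 200,000 sensor photons, the window will contain roughly 8,000 from the long component, 350 from the intermediate one and none from the shortest. The donors undergoing the most transfer are therefore invisible.

At the start of the window, the surviving amplitudes are about 92% long and 8% intermediate, giving a mean near 2.9 ns. Extrapolating amplitudes back to excitation could at best recover the two surviving components and give about 2.3 ns. Even that is unreliable, because a few hundred photons can scarcely be separated from the dominant decay and a fitted background. The third exponential will fit noise or duplicate another, and extrapolation could magnify it into erratic values.

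Carry-over between pulses is negligible by comparison, since only about 0.02% of a 3 ns decay survives the 25 ns period.

As planned, the two constructs should report nearly the same lifetime, roughly 2.9 ns for the sensor and 3 ns for Venus, with fitting scatter that may hide the gap. The fit should instead begin at about 1.2 ns, with amplitudes referred back to excitation, or preferably cover the whole decay by reconvolution with the measured instrument response. Fitting Venus with one exponential and fixing the sensor's long component to that value should then give approximately 1.7 ns versus 3 ns.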